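Stem cell researchers might reasonably suppose that a cell which has never been cultured is still in its natural state. But the digestion that frees stem cells from muscle trips two stress enzymes, p38 and JNK, pushing the cells towards premature activation or death. The countermeasure is to work fast and inhibit both enzymes from harvest onward.

The wider difficulty is that cells don't wait for an experiment to begin. They respond to being collected, so any protection has to be in place by then.

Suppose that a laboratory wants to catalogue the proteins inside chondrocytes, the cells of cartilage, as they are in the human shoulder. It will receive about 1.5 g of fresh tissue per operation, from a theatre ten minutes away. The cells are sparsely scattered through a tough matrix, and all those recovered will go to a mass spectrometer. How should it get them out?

Cartilage, like muscle, must be dissolved with enzymes, and its cells also react. After the customary overnight digestion, one stress protein, HMOX1, is around a hundred times more plentiful. The catalogue would attribute that to life in the shoulder.

It is tempting to copy the muscle remedy, with a shorter digestion and a drug to halt protein synthesis. But signalling and protein disposal would carry on, draining away the shortest-lived proteins. Muscle researchers accept partial protection because they need live cells to transplant.

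This laboratory doesn't, so it should lightly fix the cartilage before any enzyme touches it. The fragments get 2 hours at 4°C in 0.1% paraformaldehyde, a fortieth of the strength used in histology. That is mild enough for cells to be released and about 7,000 proteins measured. After a rinse in buffered saline, the tissue goes into 0.1% pronase for an hour and 0.1% type I collagenase overnight, both at 37°C.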